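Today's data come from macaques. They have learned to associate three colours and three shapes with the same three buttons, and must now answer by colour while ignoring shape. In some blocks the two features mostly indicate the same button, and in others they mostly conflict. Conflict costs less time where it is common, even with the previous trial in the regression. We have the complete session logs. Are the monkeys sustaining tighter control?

Think about the last time the monkey saw this shape, perhaps five trials ago. Seeing it again can retrieve that button press, and your previous-trial term never looks that far. Making conflict common shifts these helpful repeats towards conflict trials, which could produce our whole effect.

So trace every shape back to its latest appearance in the unfiltered block. Score plus one half if that press is needed now, and minus one half otherwise. Add the score to your multilevel regression. Human results are mixed, so check for yourselves: does the conflict-by-block interaction vanish? If so, one remembered episode is explanation enough.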